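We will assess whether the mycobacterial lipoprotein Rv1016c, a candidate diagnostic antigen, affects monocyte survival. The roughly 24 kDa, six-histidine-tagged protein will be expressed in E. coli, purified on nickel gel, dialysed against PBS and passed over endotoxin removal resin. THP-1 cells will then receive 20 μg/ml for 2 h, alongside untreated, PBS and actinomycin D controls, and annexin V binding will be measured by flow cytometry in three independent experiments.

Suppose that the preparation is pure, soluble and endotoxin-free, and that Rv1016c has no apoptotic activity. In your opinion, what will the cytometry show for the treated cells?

Annexin V reports calcium-dependent binding to accessible anionic phospholipid, chiefly phosphatidylserine. Cells stain when that lipid moves to the outer leaflet or when a damaged membrane lets annexin inside. Even a healthy THP-1 culture therefore contains a small positive population from spontaneous death and handling.

One possible source of extra signal is the lipoprotein acting without causing apoptosis. If acylated in E. coli, it could stimulate TLR2, and activated monocytes can expose some phosphatidylserine or become adherent and suffer damage during harvesting. A misleading result would require this in a substantial fraction of cells within two hours, and nothing given suggests such a strong effect. The dose is about 0.8 μM, at which a soluble protein without specific membrane-disrupting activity is unlikely to permeabilise cells. Neither its acyl chains nor its histidine tag supplies the phospholipid headgroups that annexin recognises.

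Carryover is another possibility, since bacterial phospholipid could coat cells and residual detergent could damage them. However, the stated purity excludes meaningful amounts of either, dialysis removes imidazole and free nickel, and the PBS control covers the vehicle. Staining in the usual calcium-containing binding buffer leaves little reason for treated and control cells to differ.

The treated cells should therefore look like the untreated and PBS controls, with a dominant annexin-negative population and a background of roughly a few percent to ten percent positive cells, without a reproducible increase across the three experiments. Actinomycin D should raise the positive fraction, although its effect may be modest at two hours and a longer exposure would give a clearer positive control. The supported conclusion would be that Rv1016c causes no detectable phosphatidylserine exposure at 20 μg/ml over two hours.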